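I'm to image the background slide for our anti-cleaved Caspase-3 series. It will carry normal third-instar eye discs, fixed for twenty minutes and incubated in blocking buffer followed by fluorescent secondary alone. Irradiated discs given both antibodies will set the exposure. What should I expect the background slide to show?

A dark normal sample beside a bright damaged one gives me pause, since seeing a huge response never guarantees seeing a slight one. Caspase-3 can miss everyday death in these discs while displaying induced death well. Before calling such death rare, I would check Dcp-1 in our own stock, as its advantage isn't seen in every lab.

But that mistake requires a death marker whose silence is read as biology. This slide has no primary antibody, so it will show only autofluorescence and stray secondary binding, however many cells are dying.

I expect nearly dark discs. I'll image them at the same exposure as the rest and record the result as background.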